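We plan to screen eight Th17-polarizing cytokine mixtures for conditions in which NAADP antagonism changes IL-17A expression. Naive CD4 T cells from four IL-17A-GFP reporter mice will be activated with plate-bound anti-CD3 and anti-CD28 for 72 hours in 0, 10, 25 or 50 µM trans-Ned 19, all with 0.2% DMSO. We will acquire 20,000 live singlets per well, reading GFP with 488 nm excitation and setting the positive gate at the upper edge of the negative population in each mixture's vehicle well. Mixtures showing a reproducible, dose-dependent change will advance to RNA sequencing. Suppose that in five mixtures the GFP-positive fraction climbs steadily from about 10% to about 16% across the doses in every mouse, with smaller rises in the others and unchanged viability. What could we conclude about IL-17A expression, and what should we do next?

Would more GFP-positive events necessarily mean more IL-17A? They would mean that more cells crossed a threshold set in untreated wells, so I need to ask what else could carry them across.

Could it be solvent, death or sampling noise? DMSO is matched and viability is unchanged. With 20,000 cells, 10% is 2,000 events and 16% is 3,200, a difference far beyond counting error and repeated in every mouse. Altered proliferation could enrich positive cells, although that would still be a biological effect worth following.

Could the drug itself add light? Ned 19 is fluorescent and accumulates in acidic organelles, and these cells spend 72 hours in up to 50 µM. It is excited mainly in the ultraviolet, which argues against interference at 488 nm. However, that does not exclude weak emission from a heavy intracellular load or oxidation products, or increased autofluorescence from disturbed lysosomes. With the gate touching the negative population, a small shift could supply the extra events.

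Doesn't the consistency reassure me? Added background would also be dose-dependent and reproducible. It could even vary among mixtures, because cytokines alter cell size and lysosomal content. A rise in all eight makes me more suspicious.

What would separate these readings? Real induction should add distinctly bright cells while leaving the negative peak in place, whereas background should move that peak and crowd events just above the gate. Weak induction could also look like a shift, however, so the decisive comparison needs cells with no GFP.

What would I conclude and do? I would report increased green fluorescence, with neither IL-17A induction nor NAADP involvement established. Before sequencing, I would repeat the five mixtures with two precautions. First, I would culture reporter-negative cells at every dose for the full 72 hours and use them to set dose-matched gates. Second, I would measure secreted IL-17A by ELISA, relative to viable cell number.

I suspect that background explains at least part of the rise, though I put that at only about even odds. I would advance only mixtures whose increase survives the matched gates and appears in the protein.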